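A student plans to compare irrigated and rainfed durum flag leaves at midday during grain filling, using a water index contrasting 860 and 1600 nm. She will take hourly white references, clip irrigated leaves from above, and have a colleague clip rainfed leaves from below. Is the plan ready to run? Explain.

Model answer: The groups differ in measuring geometry as well as treatment. When structure contributes to a score, it can impersonate the property under test. Lung cultures beneath deeper liquid, for instance, can seem slow at transporting particles, possibly just because the journey is longer.

Here the extra variable is leaf face. It will flatter the rainfed plants and understate their water deficit, so the plan needs changing.

Wheat's lower face reflects more near-infrared light, mainly under irrigation, and less at 1600 nm in both regimes, probably for structural or compositional reasons. It therefore scores wetter, whereas the strong water bands point to the upper face. She should scan both faces in both treatments, test the index for face bias, and compare like faces. Alternatively, she can fit the PROSPECT leaf model for water thickness, which shows no detectable face bias.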